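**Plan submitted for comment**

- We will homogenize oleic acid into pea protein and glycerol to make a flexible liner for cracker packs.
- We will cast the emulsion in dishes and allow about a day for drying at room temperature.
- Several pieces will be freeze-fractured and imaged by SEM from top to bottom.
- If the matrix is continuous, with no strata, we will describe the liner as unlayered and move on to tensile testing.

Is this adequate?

**Review**

Yes, the plan is adequate for this formulation.

There is a closely related case in which I would ask for more. Pea protein films made with candelilla wax can look compact and unlayered on a fracture face, yet show three layers when the wax is stained and sections are viewed by differential interference contrast microscopy. Some of that wax probably moves toward the air side during drying. For such a film I would want stained sections, a lipid-free control and images of both faces before accepting that the lipid was dispersed.

Your lipid, however, is oleic acid. In pea protein films made with it, the unlayered reading from fracture SEM agrees with the other checks. The behavior of the wax films therefore gives you no reason to cast extra batches or book a second microscope.

Image the full thickness as you propose, and keep representative micrographs with scale bars. If they show the continuous matrix you expect, state that SEM resolved no separate layers, treat the liner as unlayered, and start the tensile tests.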